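A photosynthesis researcher naturally assumes that pigment in a purified complex is built into it. Yet loose carotenoids can tag along through several separations, making two samples differ for reasons unrelated to their structure. A further gentle purification shows which differences last.

Virologists measuring how many bacteriophages enter a cell face something similar. Particles stuck outside can survive washing and be tallied as having entered, unless they are deliberately displaced first. In each case, mere company is mistaken for membership.

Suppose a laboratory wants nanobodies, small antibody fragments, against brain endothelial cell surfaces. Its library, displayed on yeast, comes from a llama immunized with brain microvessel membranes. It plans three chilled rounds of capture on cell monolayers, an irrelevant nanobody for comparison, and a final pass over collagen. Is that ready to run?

Everything left in the dish will be called a cell binder, although such a harvest cannot distinguish a target from its surroundings. Here the tagalong is extracellular matrix, which accompanies vessel membranes as loose pigment accompanies complexes, and which cultured cells also lay down. Yeast gripping it inflate the tally like external phage, and can be the majority. The irrelevant nanobody won't expose them, and collagen will probably miss most.

The plan needs changing, and since these yeast bind specifically, they need a decoy. Strip the cells from spare endothelial cultures without enzymes, leaving their matrix. Begin every round, the first included, with two hours on that matrix, passing only unbound yeast to live cells. Continue until the fraction recovered from cells clearly exceeds both the matrix fraction and the control.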